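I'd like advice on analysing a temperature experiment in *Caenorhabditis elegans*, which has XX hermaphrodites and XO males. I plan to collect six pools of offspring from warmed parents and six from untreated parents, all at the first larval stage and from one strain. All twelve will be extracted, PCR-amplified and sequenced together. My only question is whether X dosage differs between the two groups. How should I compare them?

Most people would divide X depth by autosomal depth in each pool and compare the groups, and that is the right analysis here.

The time to worry is when a ratio is converted into an absolute percentage of males. That conversion assumes XX animals give 1, whereas XX *Strongyloides ratti* larvae give around 0.7 in PCR-amplified Illumina libraries. This is a single-dataset figure and the picture varies from lab to lab, so anyone counting males should first check known XX animals with their own protocol.

You are asking only about a difference, and your pools share a strain, a stage and a processing batch. Any factor that lowers X depth equally in both groups cancels when you divide one by the other.

1. Intermix warmed and untreated samples on the plate, and use the same DNA input and cycle number throughout.
2. Map all reads to one reference, with identical quality filters and duplicate handling.
3. For each pool, divide mean X depth by mean autosomal depth, using the same genomic windows every time.
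4. Take the logarithm of each ratio, so that a shared multiplier becomes a constant that drops out on subtraction.
5. Compare the two sets of six values with Welch's t-test. The pools are your replicates, because windows within a library are not independent biological samples.
6. Exponentiate the difference in means and its confidence limits to obtain X dosage in the warmed group relative to the controls.

An interval wholly below 1 indicates lower X dosage after warming, and one wholly above 1 indicates higher dosage. If it spans 1, you have not detected a difference. Go ahead with your twelve pools and compare their ratios directly, without any extra calibration.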